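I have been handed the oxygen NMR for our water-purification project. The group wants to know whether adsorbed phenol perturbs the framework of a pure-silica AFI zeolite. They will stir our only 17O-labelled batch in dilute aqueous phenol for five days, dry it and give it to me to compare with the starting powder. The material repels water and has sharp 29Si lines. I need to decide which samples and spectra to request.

My first thought was to attribute any lost intensity to phenol, but the water alone could remove label. Hydrophobic silica zeolites exchange framework oxygen at room temperature even without detectable silanols, and those sharp silicon lines could survive the process.

How much might I lose? A stirred week replaces roughly 10–50% in other frameworks. AFI also exchanges, but I have no dependable figure for it, and I cannot simply scale by five-sevenths because exchange can level off.

I will ask them to do the adsorption measurements on unlabelled powder and to load the labelled portion without water if possible. If the aqueous route is essential, I first need a small portion stirred in plain water for five days and dried identically.

I will compare its short-flip-angle 17O MAS intensity per milligram of zeolite with that of untreated powder. The ratio gives 1 − f, where f is the exchanged fraction, and I must multiply my scans by 1/(1 − f)². That water-only portion then becomes my baseline for judging phenol. The rest stays dry.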